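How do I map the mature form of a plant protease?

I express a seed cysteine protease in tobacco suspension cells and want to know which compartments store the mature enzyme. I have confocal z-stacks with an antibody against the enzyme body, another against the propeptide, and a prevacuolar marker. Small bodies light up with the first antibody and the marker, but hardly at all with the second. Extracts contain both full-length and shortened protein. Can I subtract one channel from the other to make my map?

You first need to see what those antibodies do in cells that lack the mature enzyme. A propeptide may still be attached yet unreachable, because the protein adopts a different shape or binds something in that compartment. Subtraction would turn that precursor into apparent mature enzyme, and this could explain your entire map. The shortened band does not settle the matter, since an extract loses location and denaturation uncovers hidden epitopes.

1. Use reducing blots to find a culture with precursor and no detectable shortened form. Untransformed or empty-vector cells qualify only if they make a precursor that both antibodies recognize. Inhibitor-treated cells need the same check, because processing may continue.
2. Put that culture and your expressing line through identical fixation, staining with both antibodies, and imaging.
3. Sum each z-stack and outline each cell's cytoplasm, leaving out the nucleus. For each antibody, calculate 100 × standard deviation / mean pixel intensity. This coefficient of variation rises as staining becomes more punctate.
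4. In the original three-dimensional stacks, calculate Pearson's correlation between each antibody and your prevacuolar marker. For both measures, compare means from at least three independent cultures.
5. Ask whether the gap between antibodies survives in the control. This is the deciding comparison. If it does, subtraction cannot locate your mature enzyme. A gap seen only in cells with cleavage supports your interpretation.
6. Confirm any assignment by blotting the isolated compartments or staining for the newly cut end.

With a persistent gap, or no suitable control, say that the bodies contain protease without an accessible propeptide epitope. They could hold either form or a mixture.

The evidence for masking is indirect and comes from one mammalian cell background. Trace cleavage and off-target binding are alternatives, so test specificity in knockout cells, and check that both antibodies react with the tobacco and introduced proteins.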